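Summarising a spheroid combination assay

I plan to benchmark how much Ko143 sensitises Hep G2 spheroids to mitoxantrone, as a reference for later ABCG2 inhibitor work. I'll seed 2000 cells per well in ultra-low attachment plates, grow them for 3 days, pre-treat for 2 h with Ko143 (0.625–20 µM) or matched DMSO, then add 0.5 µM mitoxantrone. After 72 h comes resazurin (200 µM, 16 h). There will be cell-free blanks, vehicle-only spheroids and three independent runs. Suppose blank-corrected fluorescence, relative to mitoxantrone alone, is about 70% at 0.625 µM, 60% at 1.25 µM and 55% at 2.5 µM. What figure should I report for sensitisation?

Let's put the losses on the board first: 30, 40 and 45% for successive doublings of Ko143. The increments shrink from ten points to five, so we seem to be approaching a ceiling near 50%.

Could Ko143 itself be killing the cells? We have no inhibitor-only wells, so we need to weigh that. It inhibits ABCG2 at roughly tens to hundreds of nanomolar in cells, whereas direct toxicity generally needs roughly ten micromolar or more. To explain our result, it would have to remove almost a third of the signal at 0.625 µM, and its toxicity would then have to level off as the dose rose. Saturating transporter inhibition fits much better, with serum binding, penetration and ester hydrolysis plausibly raising the dose needed. At 10 to 20 µM, we could no longer make that argument.

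Next, does the resazurin run out? Assuming 100 to 200 µl, we have 20 to 40 nmol per well. Several thousand to ten thousand cells, each reducing very roughly 0.05 pmol per hour, would use about 4 to 8 nmol in 16 hours. That leaves headroom, particularly in drug-treated spheroids. Any modest flattening of the response would make us understate the difference.

We can therefore report that Ko143 lowered the viability signal by about 45% at 2.5 µM relative to 0.5 µM mitoxantrone alone, alongside 30% at 0.625 µM and 40% at 1.25 µM. Sensitisation is the likeliest reading. The 1.8-fold signal ratio is not an IC50 shift, which would require a mitoxantrone dilution series. We should keep the higher doses out of the benchmark unless Ko143-only wells show them to be harmless, and those wells would also cheaply confirm the low-dose reading.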